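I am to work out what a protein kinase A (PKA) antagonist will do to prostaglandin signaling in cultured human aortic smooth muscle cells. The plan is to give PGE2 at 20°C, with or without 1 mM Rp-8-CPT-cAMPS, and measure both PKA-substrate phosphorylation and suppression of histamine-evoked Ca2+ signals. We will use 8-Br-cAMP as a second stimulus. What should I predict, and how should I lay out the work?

The inhibitor competes with cAMP, and I have two readouts that respond to it differently in these cells. It abolishes phosphorylation evoked by 8-Br-cAMP and partly reduces that evoked by PGE2, yet both stimuli still achieve their full Ca2+ suppression. They just need about three times the concentration. If I forecast function from the bands, I will get the maximum wrong, and if I test only a saturating dose, I will miss the shift.

First, I will write separate predictions: weaker phosphorylation, unchanged maximal suppression and lower sensitivity.

Second, I will run the blot and the Ca2+ assay on sister wells, with and without antagonist. I need basal wells, half-maximal PGE2, maximal PGE2 and a dose of 8-Br-cAMP that matches PGE2 for phosphorylation. Fainter bands alongside an intact maximum will confirm the separation.

Third, and most important, I will collect full concentration curves for Ca2+ suppression. Each fit gives a maximum and a pIC50, the negative logarithm of the molar concentration producing half-maximal suppression. ΔpIC50 is control minus inhibited, and the fold shift is 10^ΔpIC50, so 0.5 means roughly threefold.

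Fourth, I will inhibit PKA at another site. H89 at 10 μM abolishes PGE2-evoked phosphorylation and lowers maximal suppression, but it also hits other kinases. The virally expressed inhibitor peptide PKI, compared with its inactive mutant, will confirm PKA dependence. To verify delivery, I will look for VASP phosphorylation at 100 nM PGE2 to drop by about half.

Finally, if I add cyclase inhibitors, I will include submaximal PGE2 and confirm that cAMP and phosphorylation fall. Locally saturating cAMP might be what preserves function, but an unmoved curve would not prove that.

I will book enough plates for complete curves and report phosphorylation, maximum and shift as three results.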